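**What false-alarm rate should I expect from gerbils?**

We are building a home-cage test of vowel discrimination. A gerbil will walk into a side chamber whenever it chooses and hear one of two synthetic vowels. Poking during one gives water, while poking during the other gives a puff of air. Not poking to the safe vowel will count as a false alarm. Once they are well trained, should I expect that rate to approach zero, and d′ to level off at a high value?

**Best answer**

Don't count on it. Mice doing a similar task with pure tones in the Audiobox leave roughly a third of safe visits without poking before they have ever been punished. Most such visits are very short, and many probably aren't attempts to drink. Including them gives more false alarms, a smaller d′ and a higher threshold than excluding them. Whether your gerbils do likewise needs checking.

Log entry and exit times before introducing the puff, and plot the durations. If short visits are essentially absent, score everything. If there is a sharp early peak of pokeless visits, use its position as your cutoff before computing d′. Drop every visit that short or shorter, whichever vowel played and whatever the animal did, and test nearby cutoffs. If gerbils behave like mice, false alarms will drop much more than hits, without vanishing.

Then compare each animal's short pokeless share, by vowel and difficulty, with its pre-puff share. A rise suggests that you are deleting real avoidance, so a better-looking d′ needn't be more accurate. Give both versions, along with the proportion removed for each vowel.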